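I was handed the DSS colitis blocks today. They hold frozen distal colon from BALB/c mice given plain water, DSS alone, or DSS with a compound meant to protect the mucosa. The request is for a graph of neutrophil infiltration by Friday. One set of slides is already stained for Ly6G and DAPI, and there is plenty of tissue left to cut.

The fluorescence on these slides can come from two sources: neutrophils and distal colonocytes, which make Ly6G RNA and protein without any inflammation. Proximal epithelium makes little or none, but my blocks are all distal. If the compound saves epithelium, I could mistake protection for extra infiltration. I cannot subtract the water group, because ulceration changes how much epithelium remains.

I will stain fresh sections for E-cadherin, neutrophil elastase and DAPI, set the epithelial cells aside, and count the remaining elastase-positive cells. My water controls should then contain almost none.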